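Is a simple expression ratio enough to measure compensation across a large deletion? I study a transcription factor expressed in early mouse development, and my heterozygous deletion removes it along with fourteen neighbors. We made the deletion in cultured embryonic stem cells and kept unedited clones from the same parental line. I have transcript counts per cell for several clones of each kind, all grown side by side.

Yes. Take R as the deletion clones' mean divided by the unedited clones' mean, then calculate 2R − 1 for the share of lost expression restored. Use clones as your replicates.

Reciprocal crosses matter when embryos inherit a large deletion from their mother, whose eggs may raise zygotic expression and exaggerate compensation. Your deletion was made in culture within one parental line, so there is no difference in mothers to control for. The ordinary ratio describes how your gene responds to losing one copy of that interval.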